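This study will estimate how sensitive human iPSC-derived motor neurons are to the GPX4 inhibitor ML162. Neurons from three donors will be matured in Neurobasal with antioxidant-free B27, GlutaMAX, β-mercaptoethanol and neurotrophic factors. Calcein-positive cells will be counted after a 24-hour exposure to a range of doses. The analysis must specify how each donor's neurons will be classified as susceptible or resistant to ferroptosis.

Classification will follow a test of the medium. In mixed mouse stem cell-derived motor neuron cultures, β-mercaptoethanol (BME) protects against RSL3 despite antioxidant-free B27, although laboratories do not all obtain the same result. Protection has not been established for human neurons or ML162, so it will be neither assumed nor dismissed. Counts from the maturation medium alone could credit the neurons with survival owed to an additive.

1. Retain BME through maturation, then divide one batch per donor between media with and without it.
2. Exchange the whole well volume at treatment, diluting ML162 in the assigned medium.
3. Include vehicle, cell-free and ML162 plus 1 µM ferrostatin-1 wells in both media.
4. Express counts relative to each medium's own vehicle. Report any loss from BME withdrawal alone beside both curves.

If neither arm shows death, residual antioxidants will be sought and the compound verified on a sensitive line. Equivalent killing will permit use of the maturation medium. If BME lessens killing and ferrostatin-1 rescues the BME-free arm, donors will be classified from that arm, with the medium stated beside every estimate.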